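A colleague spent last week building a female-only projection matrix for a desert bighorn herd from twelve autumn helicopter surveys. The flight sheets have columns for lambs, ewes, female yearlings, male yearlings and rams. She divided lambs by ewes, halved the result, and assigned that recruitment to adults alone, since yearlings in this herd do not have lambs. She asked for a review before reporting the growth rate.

Recruitment is probably too low. Even with yearling columns, observers often enter an unknown, changing share of both yearling sexes as ewes. Recalculate each year's ratio as R = lambs / (ewes + all yearlings), which those mistakes cannot alter. Then model female lambs as 0.5 × R × (A + 2Y), where A and Y are adult and yearling females at the same census as the lambs. Yearling females enter twice, despite not breeding, to represent themselves and the males in the denominator. This assumes surveys encounter equal numbers of each yearling sex.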